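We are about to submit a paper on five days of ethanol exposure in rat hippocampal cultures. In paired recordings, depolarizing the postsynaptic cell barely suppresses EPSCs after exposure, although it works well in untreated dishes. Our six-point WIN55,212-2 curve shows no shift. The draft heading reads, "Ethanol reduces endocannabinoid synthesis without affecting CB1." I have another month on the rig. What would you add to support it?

The experiment that matters most is giving the synapses their own transmitter. If synthesis alone is defective, added 2-AG should work normally. Your present curve cannot establish that, because a powerful agonist like WIN may act normally on a badly weakened CB1 system, likely owing to receptor reserve. Not every lab sees this, so check it directly.

Use the first three weeks for 2-AG (roughly 0.1–10 µM, adjusted to reach plateaus) and THC (0.01–1 µM) in exposed and untreated sister dishes. As a partial agonist, THC has little reserve to draw on. Evoke responses every ten seconds, since quicker stimulation blunts its action. Convert amplitudes to percent inhibition, 100 × (1 − drug/baseline), and compare logistic midpoints and plateaus. Where responses are too small to fit, use two-way ANOVA across shared concentrations.

In the last week, follow up any 2-AG deficit at a submaximal concentration with 1 µM JZL184 to test for accelerated degradation.

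If both agonists have weakened, change the heading to "Ethanol impairs CB1 signaling." If neither has, reduced endocannabinoid supply becomes a defensible interpretation.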